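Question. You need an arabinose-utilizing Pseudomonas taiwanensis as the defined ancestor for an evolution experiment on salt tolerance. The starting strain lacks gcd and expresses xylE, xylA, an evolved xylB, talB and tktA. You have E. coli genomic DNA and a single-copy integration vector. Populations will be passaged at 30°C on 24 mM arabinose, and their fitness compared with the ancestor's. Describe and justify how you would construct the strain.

Model answer. The tempting design imports a transporter with the enzymes, thereby increasing supply to a process whose supply may be sufficient. Such increases often have an optimum, beyond which their side effects dominate. In DNA repair assays, for example, multiplying Cas9 nicking sites creates more breaks but can prevent completed repair, probably because bound Cas9 obstructs it.

Here the questionable increase is AraE. If it handicaps the ancestor, mutants that lose it will sweep through the populations, and their gain will be mistaken for adaptation to salt.

In this particular background, araE can impair growth on arabinose even in single copy under its own promoter, probably because it is overexpressed on induction. The cells can grow well with araCBAD alone, although the sugar's entry route is unidentified. Because laboratories report differing outcomes, I would verify this.

I would integrate araC and araBAD with their native divergent promoter region, and make an araE-containing variant only for comparison. I would follow independent clones on arabinose and glucose for up to a week, measuring both lag and rate. Long, variable lags would prompt me to sequence late growers for a repeatedly inactivated gene before increasing any expression. As ancestor, I would freeze a sequence-verified clone that starts promptly without prior selection on arabinose.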